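**Purifying proteins with genetically encoded staples**

Proteins stapled between cysteine and a genetically encoded electrophile can form dimers and oligomers when His-tagged and nickel-purified, so routine purification can make a good staple site look bad. The evidence is thin and qualitative, and covers sperm whale myoglobin Mb(H64V,V68A) with chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine.

Any chains carrying an unreacted electrophile and a free cysteine can link to each other. Why the tagged route gives more oligomers is unknown. The tag might participate, or the higher pH typical of nickel purification might simply make cysteines more reactive. The effect shouldn't be assumed for other proteins or nickel protocols.

If your protein purifies easily without a tag, omit it and use ion exchange. For myoglobin, lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and load onto SP Sepharose Fast Flow. Elute with a linear gradient to 500 mM NaCl over 60 minutes at 1 mL/min. For other proteins, match the exchanger and pH to their isoelectric point and stability.

A workable finish is to concentrate with a 10 kDa filter, incubate overnight near pH 8.5, and exchange into 50 mM potassium phosphate, pH 7.0. The whole route gives mostly monomeric myoglobin, although some constructs contain about a quarter dimer. The incubation might close remaining staples or promote dimers, so compare samples with and without it before dropping it.

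If going tag-free would take substantial development, first run the nickel eluate beside the unstapled parent on reducing and nonreducing SDS-PAGE. Higher bands that vanish on reduction are disulfides, so adjust the redox conditions. If they persist, try ion exchange on the tagged protein, and remove the tag if that fails.

Assess stapling by both gel and mass spectrometry, since a single mass peak does not exclude dimer. Chloroacetamide stapling removes 36 Da. The other two staples leave the mass unchanged, so treat with iodoacetamide, which adds 57 Da to unreacted cysteine. If stapling is incomplete, switch to chloroacetamido-phenylalanine, at 2 mM in the expression culture, before moving the site. At good myoglobin sites, it staples more completely than the vinylsulfonamide and stabilizes more than either alternative, but it does not rescue every design.

Nickel purification remains appropriate for the parent and ordinary mutants. A tagged preparation that is already monomeric and fully stapled needs neither recloning nor incubation. If oligomers persist tag-free, isolate the monomer by gel filtration or change the electrophile or site. Reject a design that staples fully but has inadequate stability or activity. If its only fault is oligomers after nickel purification, purify it another way before giving it up.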